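How can a questionnaire lose an effect that its respondents feel? When a visible hand and a rubber hand are stroked together, both can seem one's own. A wrong-sided rubber hand weakens that ownership but largely spares the doubled touch. Average the two ratings and the effect may disappear. Merging unlike things obscures what sets them apart.

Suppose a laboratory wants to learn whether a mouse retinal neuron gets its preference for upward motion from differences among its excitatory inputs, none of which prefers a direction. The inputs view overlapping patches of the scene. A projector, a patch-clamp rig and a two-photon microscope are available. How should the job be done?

The inputs resemble questionnaire items, and the neuron's current resembles the combined score. But the neuron does its own combining, so no reanalysis will simply hand back the items. Mapping that current with flickering bars reveals staggered timing while blurring individual shapes, inviting a false verdict that the inputs are alike.

Simulations indicate that equally fast inputs can yield nearly as much selectivity by differing in size, orientation or surround, with no telltale pattern in that map. The main experiment therefore belongs on the microscope. Image glutamate release at individual terminals while showing bars about 20 µm wide at several orientations, then test how each input's shape and timing vary along the preferred axis.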